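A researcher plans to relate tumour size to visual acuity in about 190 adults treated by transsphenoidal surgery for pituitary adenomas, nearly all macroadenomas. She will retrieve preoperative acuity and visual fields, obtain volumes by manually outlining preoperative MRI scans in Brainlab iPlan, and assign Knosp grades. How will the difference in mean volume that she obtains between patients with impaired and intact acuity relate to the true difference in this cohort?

I'll start with the sizes involved. A macroadenoma 2 cm across holds roughly 4 cm³, and one 3 cm across roughly 14 cm³. Tumours that impair acuity generally have to reach and compress the optic pathway, so for illustration I'll take means of 10 cm³ in 70 impaired patients and 5 cm³ in 120 with intact acuity.

My first concern is that tracing takes judgement, especially beside the cavernous sinus and normal gland. Suppose it adds a random error of roughly 15% per tumour. That is about 1.5 and 0.75 cm³ in the two groups, but averaging reduces the error in their difference to roughly 0.2–0.3 cm³, against a gap of 5 cm³. Because volume is the quantity being averaged and the groups are defined by acuity, this noise doesn't systematically shrink the difference, although it could slightly weaken a correlation.

What about a consistently generous tracer? A fixed excess cancels, while a 10% excess turns 5 cm³ into 5.5 cm³. To erase the gap, she would have to halve the impaired group's volumes or double the others. Even different tracers assigned to the two groups would be very unlikely to disagree that much.

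I also wonder whether resolution runs out. Slices of 1–3 mm are a problem for a 5 mm microadenoma, but a 25 mm tumour spans roughly 8–25 of them. Partial-volume errors should be modest and act similarly in both groups, and the few small tumours contribute little to either mean.

I therefore expect her measured difference to be close to the true difference in this cohort, with the same sign and probably within roughly 10–15% if the gap is several cubic centimetres. The impaired group will most likely have the larger mean, and manual outlining is adequate for measuring that.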